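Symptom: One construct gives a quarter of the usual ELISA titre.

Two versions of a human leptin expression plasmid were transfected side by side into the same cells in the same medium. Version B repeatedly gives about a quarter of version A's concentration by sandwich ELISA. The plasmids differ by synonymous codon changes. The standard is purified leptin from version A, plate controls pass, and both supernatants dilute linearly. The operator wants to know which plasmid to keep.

Action: Accept the comparison and keep version A. Separate standards matter when the proteins themselves differ, because variants can respond unequally once captured, even if each antibody alone binds them equally. Here the codon changes are synonymous and the host and process are shared, so both samples contain the same protein as the standard. Read both from the existing curve and multiply by the dilution factors. If version B is still needed, treat its low yield as real and check plasmid quality, transfection efficiency and transcript level.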